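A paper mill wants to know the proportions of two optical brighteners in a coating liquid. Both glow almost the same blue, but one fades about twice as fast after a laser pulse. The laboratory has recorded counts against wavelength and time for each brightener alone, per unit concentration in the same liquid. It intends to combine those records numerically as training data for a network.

Emission adds, so training mixtures are M = Σ f_k P_k, with fractions f_k and references P_k. Model a real sample as g(λ)M, where g is a slight spectral distortion. Dividing by one number leaves g, which the network can mistake for composition, unnoticed in synthetic tests. However, each channel's peak A(λ) also becomes gA, and gM/(gA) = M/A. The distortion cancels while decay shape survives.

Therefore, mix first, then divide every channel by its peak, treating real samples identically. Small A amplifies noise, so exclude a fixed set of dim channels. This model is approximate, so verify it on known blends.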